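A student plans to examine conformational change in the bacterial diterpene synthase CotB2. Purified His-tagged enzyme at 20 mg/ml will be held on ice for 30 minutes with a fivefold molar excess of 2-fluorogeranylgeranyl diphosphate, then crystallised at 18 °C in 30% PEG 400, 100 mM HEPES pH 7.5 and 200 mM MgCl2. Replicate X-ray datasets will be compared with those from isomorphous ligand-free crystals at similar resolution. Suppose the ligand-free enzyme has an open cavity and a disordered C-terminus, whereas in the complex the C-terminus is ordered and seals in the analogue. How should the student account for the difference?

The crystals are isomorphous, so both forms share essentially the same cell and packing. Neighbouring molecules can sometimes pin a flexible tail in place, but those neighbours are also present in the ligand-free crystals, where the tail stays disordered. Packing therefore does not explain the difference, and similar resolution and replicate datasets make data quality an unlikely cause.

The student should attribute closure to ligand binding. The 2-fluoro group suppresses ionisation, letting the analogue remain bound. Its diphosphate, together with Mg2+, engages the metal-binding motifs and nearby basic residues, ordering the C-terminus into a lid. This induced fit encloses the substrate and would shield the carbocation intermediates from bulk water during cyclisation.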